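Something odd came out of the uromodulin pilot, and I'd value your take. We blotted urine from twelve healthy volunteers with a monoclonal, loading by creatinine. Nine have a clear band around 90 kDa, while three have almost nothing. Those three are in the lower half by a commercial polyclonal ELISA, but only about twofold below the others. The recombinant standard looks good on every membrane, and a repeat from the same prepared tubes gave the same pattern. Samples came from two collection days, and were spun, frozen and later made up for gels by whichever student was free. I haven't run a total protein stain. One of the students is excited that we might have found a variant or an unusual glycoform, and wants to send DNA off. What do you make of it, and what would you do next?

My bet is sample preparation, specifically reduction, and I'd hold off on the DNA. Uromodulin is rich in disulfides, and some monoclonals barely recognise it once reduced. The reverse is also worth testing, since a monoclonal can miss an unreduced natural protein while still detecting the recombinant, so your good standard doesn't rule out a buffer problem. If students used different buffers or old DTT, you could get this split, and rerunning the same tubes would simply reproduce it.

Next likeliest is loss during handling. Uromodulin polymerises and sediments, so spinning or sampling unmixed thawed urine can remove much of it. A loading error is also possible, and a real twofold difference would exaggerate either problem.

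Check who prepared the three, and on which day they were collected. Then have one person remake all twelve from thoroughly mixed urine, without another spin, rechecking the creatinine calculations. Run each with and without fresh 50 mM DTT, alongside the old tubes, and stain for total protein before probing. Uromodulin is often visible on Coomassie, so run a duplicate gel too.

If the three recover, it was preparation, and the paired lanes will show whether reduction explains it. Adopt whichever condition works for the urine samples. If the stained band is also weak, collect fresh urine and compare whole urine, supernatant and pellet. If the protein is plainly there but the monoclonal misses it under both conditions, confirm with a second antibody and a new collection. Only then would I try PNGase F and consider sequencing, provided your consent and ethics approval cover genetics.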